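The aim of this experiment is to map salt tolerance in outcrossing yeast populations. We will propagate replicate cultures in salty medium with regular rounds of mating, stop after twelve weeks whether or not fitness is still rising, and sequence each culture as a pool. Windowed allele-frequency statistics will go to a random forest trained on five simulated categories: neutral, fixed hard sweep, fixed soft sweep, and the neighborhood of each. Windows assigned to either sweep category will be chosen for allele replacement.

Stopping on a set date may catch useful alleles in mid-rise, so validation will precede candidate selection. Convolutional networks trained only on fixation assign most centered partial hard sweeps in simulated mosquitoes to linked classes, perhaps because their diversity patterns mimic those beside a completed sweep. Our filter would throw such windows away. Findings are not uniform across laboratories, and a forest reading pooled data may behave differently.

We will therefore simulate our founders, mating schedule and read depth, generating 300 centered hard sweeps for each endpoint frequency of 0.3, 0.6 and 0.9. We will compare their labels with those given to fixed sweeps and neutral windows.

Frequent linked, neutral or soft assignments will trigger retraining with four added categories: partial hard, partial soft, and the neighborhood of each. We will use 2,000 simulations per category, with partial sweeps ending between 0.20 and 0.99.

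Both forests will then be scored on reserved simulations. If the expanded one detects more sweeps, with little change in false positives or performance on the original categories, its central calls, partial and complete, will determine which alleles we replace.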